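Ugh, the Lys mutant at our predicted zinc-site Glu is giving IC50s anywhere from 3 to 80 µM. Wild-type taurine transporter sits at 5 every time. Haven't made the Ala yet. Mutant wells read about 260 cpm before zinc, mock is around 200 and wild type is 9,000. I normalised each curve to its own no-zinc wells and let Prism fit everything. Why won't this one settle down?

Your Lys mutant has too little activity to give an IC50. It is only 60 cpm above mock, against 8,800 for wild type, so it retains about 0.7% of the uptake. With one-minute counts, counting error alone is about 16 cpm per well, and Prism is mostly fitting noise. Unless you subtracted mock, even complete inhibition would only take your curve down to 77%. Report the IC50 as not determinable, since these data cannot tell you whether the Glu binds zinc.

Make the Ala now, ideally with Gln and Asp alongside. Lys reverses the charge, so it may well have disrupted folding or trafficking, or left a transporter that reaches the surface but cannot cycle. Surface biotinylation with a blot of total lysate will separate those. Protein in the lysate alone suggests retention, while normal surface levels point to a transport defect. If there is little protein anywhere, sequence the whole insert and try a fresh plasmid prep before blaming degradation.

Before running more curves, test each mutant without zinc beside wild type and mock, with and without about 10 mM unlabelled taurine to define nonspecific counts. I'd want uptake at least three to five times mock. For those that pass, use about ten zinc concentrations from 0.1 to 300 µM in triplicate, in phosphate-free buffer. Run mock across that range too, because many cell lines have their own taurine transporter. Subtract it before normalising, fix the top at 100%, and let the bottom float only if the data reach a plateau.

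If you particularly need the Lys, try more labelled taurine and a longer uptake within the linear range, or a day at 30 °C if it is retained inside the cell. Longer counting improves precision but won't improve the ratio to mock. Should the gentler substitutions also kill transport, move to the other predicted ligands.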